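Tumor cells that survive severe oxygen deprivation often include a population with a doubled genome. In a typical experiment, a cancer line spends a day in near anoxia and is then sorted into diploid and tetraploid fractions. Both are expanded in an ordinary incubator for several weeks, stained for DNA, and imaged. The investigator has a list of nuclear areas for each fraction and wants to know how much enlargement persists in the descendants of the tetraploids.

Take as your reference diploids that have never been hypoxic and have reached the same passage. Sorting records DNA content on one day and does not erase the exposure. Exposed diploids can start with normal nuclei yet resemble their tetraploid siblings within roughly six to ten passages, while unexposed diploids stay unchanged. Dividing one exposed fraction by the other may then give a ratio near one, although both have enlarged.

Sort both ploidies from exposed and unexposed cultures, using a cell cycle reporter to distinguish tetraploid G1 from diploid G2/M. Image all four fractions and the parental line after sorting, every few passages, and at the passage of use. Convert each area to log2(area / reference median), plot on shared bins, and report median ratios and proportions above the reference's 95th percentile. Check that the reference holds steady, and confirm ploidy by DNA cytometry.

Evidence for this drift is limited to one cell line. Test yours with independent, purity-checked sorts, since contaminating tetraploids could produce the same pattern.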